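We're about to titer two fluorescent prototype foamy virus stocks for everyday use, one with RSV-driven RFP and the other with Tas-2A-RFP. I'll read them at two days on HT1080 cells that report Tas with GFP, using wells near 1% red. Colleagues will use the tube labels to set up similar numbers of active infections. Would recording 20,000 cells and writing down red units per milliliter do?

Labeling by red titer alone is customary, but it would overstate your RSV stock's indicator-activating infections about tenfold. Only around 10% of its red cells will be green, compared with most for the Tas-linked stock.

For 100 double positives, record 100/(red fraction × green share) cells. Until you have a measured share, that means 100/(0.01 × 0.1) = 100,000 for the RSV stock. Your 20,000 will do for the linked one. Put the marker, red titer and green share on each label, and match doses using titer multiplied by share.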